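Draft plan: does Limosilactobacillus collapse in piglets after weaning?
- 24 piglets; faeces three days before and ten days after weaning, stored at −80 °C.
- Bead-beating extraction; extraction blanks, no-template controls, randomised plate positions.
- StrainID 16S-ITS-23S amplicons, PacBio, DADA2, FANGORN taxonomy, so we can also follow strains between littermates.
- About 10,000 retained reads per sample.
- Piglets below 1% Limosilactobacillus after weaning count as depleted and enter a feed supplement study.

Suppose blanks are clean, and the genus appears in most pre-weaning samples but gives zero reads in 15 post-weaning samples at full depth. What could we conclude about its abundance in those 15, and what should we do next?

Zero reads means that no molecule assigned to Limosilactobacillus survived extraction, long PCR, denoising and classification. The plan wants it to mean that the genus makes up less than 1% of the community. Sampling alone would support that comfortably: 1% should give about 100 reads in 10,000, and zero puts the 95% upper bound near 0.03%. But that bound applies to recoverable amplicons, and I need a reason to carry it over to bacteria.

To be counted, a cell must yield an intact template spanning 16S, the spacer and part of 23S, with both primer sites matching. A lineage with a mismatched site, an unusually long spacer or unlinked rRNA genes could be abundant and yield little or nothing. DADA2 adds another filter, because long reads divided among many strains and operon copies may provide too few identical sequences to be retained. Full depth shows only that other organisms came through.

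Clean blanks address contamination, and randomised positions make a plate artefact unlikely, but neither tests for a missed lineage. Bead-beating makes poor lysis a lesser concern. The pre-weaning detections are more helpful, since they rule out the primers or database missing the whole genus. Yet they validate the method only for the lineages present then. Moving from milk to solid feed is just the kind of change that could replace those with other species or strains, so collapse and replacement by something poorly recovered could produce the same zeros. Collapse is plausible, but equal recovery across weaning has been assumed, and enrolment depends on it.

I would conclude only that the previously detectable types have become undetectable, with genus abundance still unresolved. Before enrolling anyone, I would sequence a short 16S region, using primers that cover and distinguish the genus, from the existing paired extracts of those 15 piglets. Those below 1% after weaning by that assay can enter the supplement study. Any at or above 1% should stay out, with their long-amplicon zeros treated as detection failures.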